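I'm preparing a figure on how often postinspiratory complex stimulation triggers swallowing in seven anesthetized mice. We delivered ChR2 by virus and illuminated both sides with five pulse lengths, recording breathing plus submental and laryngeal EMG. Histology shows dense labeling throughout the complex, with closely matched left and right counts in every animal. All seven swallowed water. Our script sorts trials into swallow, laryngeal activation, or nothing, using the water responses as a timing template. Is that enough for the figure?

Yes, your three categories suit these animals. A fourth becomes necessary when expression is sparse and unequal between sides. Limited evidence suggests that light can then recruit both muscles with the laryngeal peak leading, in bursts that last only as long as the pulse, and these are easily mistaken for swallows. Your labeling is dense and balanced in every mouse, so that concern does not apply.

1. Run the script on the water trials to confirm that it recognizes them.
2. Accept light responses as swallows when the submental peak leads and the event continues beyond a brief pulse. Allow them to be shorter and weaker than the template.
3. Assign predominantly laryngeal, pulse-following activity to laryngeal activation and quiet trials to no response. Inspect anything uncertain.
4. Calculate swallows divided by stimuli for each mouse and pulse length.
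5. Plot that probability against respiratory phase, expecting fewer swallows late in expiration.

Show all seven mice as one group, with a point for each animal, and describe the histology in your methods.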